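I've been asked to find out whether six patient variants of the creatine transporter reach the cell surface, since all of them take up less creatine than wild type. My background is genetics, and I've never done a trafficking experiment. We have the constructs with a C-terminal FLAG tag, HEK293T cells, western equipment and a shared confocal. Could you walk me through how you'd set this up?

I'd use surface biotinylation, which tags exposed lysines for pulldown. Your FLAG faces the cytoplasm, so staining intact cells won't work.

Transfect wild type, variants and empty vector in polylysine-coated six-well plates, since HEK293T detach easily. At 48 hours, wash with cold PBS and label with freshly dissolved sulfo-NHS-SS-biotin (0.5 mg/mL, 30 minutes, on ice). Quench with 100 mM glycine, lyse, save some input and capture on NeutrAvidin beads. Elute in DTT sample buffer at 37°C for 30 minutes, because boiling aggregates transporters.

Blot for FLAG, Na/K-ATPase (surface control) and tubulin (leak control). Check that wild type labels clearly, then compare surface and input across three transfections. Normal surface levels suggest defective transport, while low surface with normal input suggests defective trafficking. Follow up the latter by confocal, costaining permeabilized cells for FLAG and the ER marker calnexin. If a variant changes an extracellular lysine or its neighbors, image it with a plasma membrane marker too, since it might simply label differently.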